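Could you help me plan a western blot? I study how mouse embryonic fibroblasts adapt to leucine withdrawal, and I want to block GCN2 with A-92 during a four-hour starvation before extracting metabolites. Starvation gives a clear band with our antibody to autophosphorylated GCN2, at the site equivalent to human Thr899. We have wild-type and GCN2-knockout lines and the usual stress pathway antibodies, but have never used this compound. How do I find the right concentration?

Most people would begin by adding more A-92 until the phospho-GCN2 band disappeared. However, that band can persist after GCN2 has been stopped from phosphorylating eIF2α. You could abandon a working inhibitor, or use so much that the drug triggers the very response you want to prevent. Base your choice on eIF2α.

1. Prepare vehicle and 1.25, 2.5, 5, 10 and 20 µM A-92, keeping the solvent concentration equal. Treat this as a trial range.

2. Apply every condition in both complete and leucine-free medium for four hours, as in your metabolite experiment. The fed cultures let you distinguish incomplete inhibition from stress caused by the compound. Include fed and starved knockout cells with vehicle.

3. Blot for phospho-eIF2α (Ser51), total eIF2α and a loading control. Add phospho-GCN2 if you want confirmation that starvation activated the kinase.

4. Calculate R, the ratio of phosphorylated to total eIF2α, in each lane. The response remaining is (R starved with drug − R fed with vehicle) / (R starved with vehicle − R fed with vehicle).

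5. Select the lowest dose that brings this near zero while leaving R in fed cells no higher than with vehicle. Accept it even if phospho-GCN2 looks unchanged. This decision matters most. If phospho-eIF2α turns upward at higher doses, you have probably left the useful range.

6. Compare with the knockout, which should show similar suppression and a similar phenotype. If starvation still raises phospho-eIF2α there, another kinase such as PERK, PKR or HRI may be contributing. In that case, aim for the starved knockout level instead of the fed baseline.

The evidence for this behavior of A-92 is limited, and labs have had mixed results. It may not carry over to starved mouse cells, so repeat the titration and knockout comparison before committing your metabolite samples.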